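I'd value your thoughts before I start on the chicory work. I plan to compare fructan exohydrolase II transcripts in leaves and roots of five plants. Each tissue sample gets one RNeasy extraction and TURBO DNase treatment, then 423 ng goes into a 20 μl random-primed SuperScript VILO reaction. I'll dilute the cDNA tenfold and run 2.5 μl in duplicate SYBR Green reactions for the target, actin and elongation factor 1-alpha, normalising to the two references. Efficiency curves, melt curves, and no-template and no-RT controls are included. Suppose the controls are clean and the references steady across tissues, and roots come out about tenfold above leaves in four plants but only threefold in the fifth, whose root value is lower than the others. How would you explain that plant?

My first reading is that the fifth plant simply has less exohydrolase transcript in its root. It shows the same direction as the others, with a root level about a third of theirs.

Could a poor reverse transcription have done that, given that each sample gets only one? Your PCR duplicates share the same cDNA, so their agreement wouldn't tell us. But going from tenfold to threefold is about 1.7 cycles, whereas replicate reactions with equal RNA and a master mix usually differ by a few tenths of a cycle. More decisively, actin and elongation factor 1-alpha are copied in the same tube as the target. A weak reaction would delay them too, and normalisation would cancel the shared loss. You would need a threefold loss specific to the target in that one tube, with both references untouched. That is hard to get with random priming and the same reagents throughout, so I wouldn't blame the reverse transcription.

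Meanwhile, a threefold difference between roots is quite ordinary for this gene. Its expression responds to cold, defoliation and developmental state, and individual chicory plants can differ genetically, although these data won't identify the cause.

So the first reading holds, and I would treat this as biological variation. Keep the plant in, analyse the paired log ratios, and report higher root expression in all five, with a geometric mean of about eightfold.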